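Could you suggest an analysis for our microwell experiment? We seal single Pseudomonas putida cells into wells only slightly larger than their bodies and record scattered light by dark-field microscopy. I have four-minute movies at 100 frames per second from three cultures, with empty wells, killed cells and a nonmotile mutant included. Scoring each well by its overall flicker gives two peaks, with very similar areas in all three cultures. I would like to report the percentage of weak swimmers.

First find out whether the cells in your lower peak stay there. In such tight spaces, a good swimmer can alternate between vigorous motion and long quiet spells. If it is filmed mostly while quiet, its overall score looks weak. That inflates the lower peak in every culture, so agreement among replicates offers no protection.

1. Extract each well's mean brightness over time. In a sliding window of about 5 seconds, calculate M(t) = SD(window)/SD(empty well).

2. Process the killed and nonmotile controls identically to calibrate your dark-field signal. Keep experimental cells that resemble them, since filtering those out could remove much of the low group.

3. Pool the M values with equal weight per cell. If there are two modes, fit two Gaussians and place a threshold where their weighted densities cross. Otherwise, report the continuous distribution.

4. Plot M(t) for individual wells. This is the decisive check, because one cell visiting both levels shows that the peaks at least partly reflect temporary states.

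5. Record each cell's slow-spell durations and q, its fraction of windows below threshold. Call q above 0.9 persistently slow, q below 0.1 persistently fast, and the rest switching. These cutoffs are untested starting points.

6. Report all three fractions with the four-minute observation time. Your requested percentage is persistently slow cells over all cells. Say how many of those match the nonmotile control, and list mean q separately as time spent slow.

7. Vary the window and cutoffs, then reanalyze the first one, two and three minutes. If the persistent fraction is still dropping at four, call it an upper bound and film longer.

8. Bootstrap cultures and cells for uncertainty, because overlapping windows are dependent.

The size of the overcount is not well established, so compare the result with your original peak area. If no cells switch, your original scores suffice. Either way, claims about free-swimming speed need unconfined tracking.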